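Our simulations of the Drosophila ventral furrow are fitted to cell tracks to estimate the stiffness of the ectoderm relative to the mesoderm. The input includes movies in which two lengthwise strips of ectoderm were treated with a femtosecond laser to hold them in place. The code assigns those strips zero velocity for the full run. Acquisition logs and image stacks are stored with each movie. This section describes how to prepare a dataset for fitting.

These movies arise from tissue being bonded to the vitelline membrane, and the bond's durability depends on focal depth. Exposure at the tissue–membrane interface holds through invagination. Exposure 2–5 μm below the tissue surface holds initially, then fails. Imposing zero velocity after failure makes the fit absorb a false constraint into its stiffness estimates.

1. Look up each strip's depth relative to the surface, including its ends, because the embryo curves. Expect subsurface strips to release.
2. Generate full-length kymographs across both strips in every embryo. The depth rule rests on experience alone, and correctly treated tissue can still rip free.
3. Disregard early immobility as evidence. The normal lateral displacement, roughly 35 μm, starts only about six minutes after 20% ventral apical area loss.
4. Record when each strip resumes ventral motion, since the sides can fail separately and no standard holding time applies.
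5. At that frame, remove its constraint or stop fitting, because the boundary is no longer fixed.
6. If longer constrained records are needed, request new embryos treated at the interface, with refocusing along each strip.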